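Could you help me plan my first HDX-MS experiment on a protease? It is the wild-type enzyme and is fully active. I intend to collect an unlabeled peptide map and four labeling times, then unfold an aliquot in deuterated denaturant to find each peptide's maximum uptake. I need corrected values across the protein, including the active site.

Unfold two aliquots, one with an active-site inhibitor and one with matching solvent, and check both against your unlabeled map. Human prolyl oligopeptidase reportedly loses specific peptides in 6 M guanidine, leaving them without a maximum. Whether your enzyme does, and how much an inhibitor helps, must come from your own comparison.

If the inhibitor-free aliquot loses nothing, use it throughout. Otherwise, read any recovered peptides from the inhibited one. A covalent inhibitor can leave the catalytic peptide undetected, so read that from the inhibitor-free aliquot if present. Leave peptides missing from both uncorrected.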